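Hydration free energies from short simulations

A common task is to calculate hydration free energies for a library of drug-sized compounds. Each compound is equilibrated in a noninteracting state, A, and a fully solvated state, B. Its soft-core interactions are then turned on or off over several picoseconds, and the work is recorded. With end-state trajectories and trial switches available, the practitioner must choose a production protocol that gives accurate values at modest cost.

Work recorded during fast insertion depends strongly on when water leaves the solute's volume. Under linear coupling it leaves late and irreversibly. Until then, it keeps ΔU = U_B − U_A high, so ΔU can serve as a feedback signal.

Enveloping distribution sampling exploits this signal when applied to the soft-core energies:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

For every compound, measure the mean μ and standard deviation σ of ΔU in each end state. Let E = (1−λ)μ_A + λμ_B, and begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The minus sign is essential, because it increases coupling whenever ΔU remains above the moving target, hastening cavity formation. The denominator matches this response to the compound's energy range.

Vary λ uniformly in both directions and integrate the full derivative ∂U/∂λ, including the dependence through E. The hydration free energy is the Bennett estimate plus μ_B.

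Large solutes benefit most. Allow roughly 5–10 ps, since 1 ps is unreliable on either path. Transfer between force fields is untested, so compare mean round-trip work against linear switching.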